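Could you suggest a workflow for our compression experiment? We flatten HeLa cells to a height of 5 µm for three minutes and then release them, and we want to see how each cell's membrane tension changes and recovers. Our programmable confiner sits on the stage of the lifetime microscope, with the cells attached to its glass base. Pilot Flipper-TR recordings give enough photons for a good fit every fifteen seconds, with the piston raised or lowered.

Your confiner is already on the microscope, so you can record the response while it happens. Ordinary live imaging is the right choice.

Short responses become troublesome when cells must be collected, carried or settled first, because they may recover unseen. That is when it pays to prestain and fix promptly with paraformaldehyde, alongside fixed osmotic controls. You have no such gap, and fixation would prevent you from following any individual cell.

Label with 1 µM Flipper-TR for 40 minutes at 37 °C and hold the stage temperature steady. Acquire several baseline frames, continue through the three-minute compression, and follow release for at least ten minutes, or longer if values are still changing. Keep the focus at each cell's equator as its height changes. From a double-exponential fit of the membrane pixels, plot the lifetime that supplies most photons against time, relative to that cell's baseline. Run an uncompressed dish on the same schedule to reveal drift or illumination effects. A reversible rise would be consistent with increased tension.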